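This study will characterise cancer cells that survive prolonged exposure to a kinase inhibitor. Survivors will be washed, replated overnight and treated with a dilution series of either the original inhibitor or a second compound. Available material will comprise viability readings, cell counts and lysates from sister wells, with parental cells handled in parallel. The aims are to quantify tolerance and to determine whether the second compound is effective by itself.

Interpretation of both aims will depend on measured target activity. Washed cells may remain inhibited, which would depress the vehicle reference and turn a nominal single treatment into a combination.

The phosphorylated-to-total target ratio, r, will be determined at dosing, at readout and 0, 1, 3, 7 and 15 days after washing. Fractional recovery will equal (r_washed − r_maintained)/(r_parental − r_maintained), where maintained cells stay on inhibitor. Downstream phosphoproteins will not count as evidence. No recovery time will be assumed, as evidence on timing is sparse.

Responses will be compared across parental, maintained, newly washed and earliest-recovered cells, and expressed relative to both vehicle and time-zero counts. A parental pilot will set assay duration, and IC30 will be reported if inhibition falls short of half. Caspase activity divided by viability will corroborate tolerance.

Recovered cells will be retested for tolerance and given the second compound with and without the first. Joint loss of tolerance and sensitivity will be classed as inconclusive. The phrase "without concurrent target inhibition" will be used only where activity was verified during the assay. Other results will state the time since washout and that suppression may have continued.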